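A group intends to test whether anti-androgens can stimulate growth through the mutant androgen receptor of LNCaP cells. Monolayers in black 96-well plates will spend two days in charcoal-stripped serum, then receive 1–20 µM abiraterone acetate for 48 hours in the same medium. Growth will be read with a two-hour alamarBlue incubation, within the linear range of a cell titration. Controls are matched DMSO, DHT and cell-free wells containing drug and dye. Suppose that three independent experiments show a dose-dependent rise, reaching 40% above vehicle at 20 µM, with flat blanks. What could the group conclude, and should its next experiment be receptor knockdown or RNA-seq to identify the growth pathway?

AlamarBlue reports how quickly a well reduces resazurin, which depends on both the number of cells and the reducing activity of each. The cell titration shows that signal follows number when the cells are all in the same state. It does not show that a drug-treated cell gives the same signal as an untreated one.

Which alternatives do the controls remove? Flat cell-free blanks argue against drug fluorescence or direct reduction of the dye, matched DMSO covers the solvent, and three experiments make chance unlikely. None addresses an effect that requires living cells. DHT shows that the cells respond to androgen, but androgens alter metabolism as well as division.

Is real growth plausible? The mutant LNCaP receptor accepts several noncanonical ligands, so it is. However, 20 µM is a high concentration for a lipophilic steroid, at which effects on steroid-metabolizing enzymes, mitochondria and redox balance are also credible. LNCaP cells divide slowly in stripped serum, and a 40% excess requires about half an extra doubling in 48 hours. That is possible, but a change in reduction per cell could produce the same result with unchanged or even lower cell numbers.

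Would knockdown separate these readings? Losing the receptor could abolish a metabolic response as readily as a proliferative one, and would itself impair growth. RNA-seq would probably return many changes at this dose, inviting a pathway explanation for growth that has not been demonstrated.

The group could therefore conclude only that abiraterone acetate increases cell-dependent resazurin reduction under these conditions. Its next experiment should be to repeat the dose series with the same controls and count nuclei in the same wells after the alamarBlue reading, adding stain without washes because LNCaP cells detach easily. If counts rise with the fluorescence, receptor knockdown becomes the right follow-up, using counts as the endpoint, and RNA-seq can wait until receptor dependence is established. If counts stay flat or fall, the rise reflects more dye reduction per cell, and neither experiment is warranted as a search for a growth pathway.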